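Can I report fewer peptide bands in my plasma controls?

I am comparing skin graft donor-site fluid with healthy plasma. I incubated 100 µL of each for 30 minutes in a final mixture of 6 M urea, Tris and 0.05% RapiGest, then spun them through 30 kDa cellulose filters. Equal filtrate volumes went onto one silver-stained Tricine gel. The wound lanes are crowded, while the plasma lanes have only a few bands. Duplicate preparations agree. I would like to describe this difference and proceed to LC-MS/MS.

Yes, go ahead. A sparse lane calls for re-extraction when the sample was filtered in urea alone, since that recovers peptides poorly and can make a rich fluid look nearly empty. Your mixture already contained 0.05% RapiGest before the spin, so that concern does not apply. Healthy plasma is also expected to yield several times fewer peptides than wound fluid.

Report that plasma gave fewer detectable bands under identical preparation and loading. Then acidify 80 µL of each existing filtrate with 5 µL of 10% formic acid, clean it up on StageTips, and inject without digestion. Use a nonspecific cleavage search with a 1% false discovery rate, permitting methionine oxidation and deamidation, and compare the numbers of unique peptides.

Those numbers describe what you identified and do not measure absolute recovery. Keep both preparations in the queue and inject each more than once, particularly if you want to say that a wound peptide is missing from plasma. Agreement on a gel does not guarantee matching identification lists.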